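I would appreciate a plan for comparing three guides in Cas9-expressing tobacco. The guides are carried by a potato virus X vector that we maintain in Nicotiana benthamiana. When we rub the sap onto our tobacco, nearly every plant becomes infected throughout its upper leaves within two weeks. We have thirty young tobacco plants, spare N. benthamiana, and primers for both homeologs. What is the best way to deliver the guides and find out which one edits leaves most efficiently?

Inoculate the tobacco directly with sap, as you already do, and compare the guides by amplicon sequencing.

A more elaborate route is needed when the crop resists mechanical inoculation, as tobacco does with eggplant mottled dwarf virus vectors. In that case, you make tobacco the rootstock and inoculate a healed N. benthamiana scion. Your vector already spreads through nearly every plant you rub, so the obstacle that grafting solves is absent.

1. Assign eight plants at random to each guide and keep six as mock controls. Mix their positions within insect-proof containment, and keep their leaves from touching, because this virus spreads by contact.
2. Prepare fresh sap from N. benthamiana donors at a similar stage of infection. Check by RT-PCR that each vector still carries its guide insert.
3. Rub two leaves of each tobacco plant in your usual way, then rinse them. Change gloves and tools between constructs, and treat the controls with healthy sap.
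4. Grow all the plants under the same conditions, and confirm systemic infection in the upper leaves at about two weeks. Record any plants that escape infection.
5. About a week later, collect young, infected leaves from matching positions, keeping each plant as a separate sample.
6. Extract DNA, amplify the target from each homeolog, and sequence the amplicons. Include the controls to measure background errors.
7. Calculate editing frequency as indel reads divided by total reads, separately for each homeolog and plant.
8. Compare the guide averages and their spread, treating plants as the replicates. Prefer a guide that performs well on both homeologs.

These values answer your question about leaves without any correction. If you later want whole edited plants, genotype a small batch of regenerants before scaling up, because leaf editing need not equal plant recovery.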